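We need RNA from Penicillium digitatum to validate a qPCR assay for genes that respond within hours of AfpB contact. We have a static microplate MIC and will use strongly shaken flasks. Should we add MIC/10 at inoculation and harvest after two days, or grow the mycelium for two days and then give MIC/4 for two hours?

Your first option trusts a growth threshold outside the conditions that defined it. Change how an organism is cultured and a supposedly tolerable dose may no longer be tolerable, which matters most when the whole sample must grow in its presence.

For AfpB and this fungus, shaken flasks are much more sensitive than static wells, for no known reason. MIC/10 would probably leave you without any RNA.

From inoculation, about MIC/60 can prevent growth and MIC/130 can cut it by about 95%. That route needs a flask titration to well below MIC/100, and continuous exposure can repress some genes that brief treatment induces. Take your second option. Grow the cultures untreated for two days, add MIC/4, and harvest two hours later alongside untreated controls. Expect a transcriptional response even though the mycelium looks unchanged.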